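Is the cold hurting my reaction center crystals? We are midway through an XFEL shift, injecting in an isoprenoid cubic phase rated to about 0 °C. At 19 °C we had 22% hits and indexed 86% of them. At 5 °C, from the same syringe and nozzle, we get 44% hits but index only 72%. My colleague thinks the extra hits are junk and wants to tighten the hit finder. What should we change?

Probably nothing. Your indexed yield has gone from 0.22 × 0.86, or 19% of frames, to 0.44 × 0.72, or 32%.

Look at the interaction point while the X-rays are firing. Cubic phase can become stiffer on cooling, leaving the nozzle wider and building into blobs where it used to break away. Each pulse then passes through more sample, which can give about twice the hits and more shots containing several crystals.

You can test whether that accounts for your indexing. With randomly dispersed crystals and hit fraction H, the share of hits containing just one is −(1 − H)ln(1 − H)/H. That predicts 88% warm and 74% cold, close to what you have. I would suspect junk or damage only if indexing were far lower.

The mechanism is not widely tested, so open some unindexed frames and look for superimposed lattices. Check also for sharp wide-angle rings, since ice or crystalline lipid would invalidate this reasoning. Then compare merging statistics using equal pattern counts. If overlaps explain the failures, try multi-lattice indexing before you consider diluting.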